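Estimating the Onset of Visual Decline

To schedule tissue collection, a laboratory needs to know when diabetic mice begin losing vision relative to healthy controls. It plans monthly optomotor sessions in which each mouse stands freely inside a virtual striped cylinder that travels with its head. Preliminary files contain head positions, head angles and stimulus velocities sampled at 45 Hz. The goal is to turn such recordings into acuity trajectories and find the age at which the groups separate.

An onset date is meaningful only if poor scores reflect poor sight. A cylinder that recenters immediately can undermine this. Each abrupt displacement magnifies part of the pattern, and the mouse may recoil as if from an approaching object. The recoil displaces the cylinder again, sustaining agitation that could pass for visual loss. Prevent this before the first session, because later analysis cannot restore the interrupted behavior.

First, slow the center using c[t] = (p[t] + ... + p[t−N+1])/N, where p is head position. Fill the buffer with the first valid position and start at N = 30, which lags by about 0.3 seconds at this frame rate. Exempt stripe rotation and scored head angles. Speed-adaptive filters and dead zones are unsuitable because they transmit large jerks.

Second, and most importantly, tune on living mice, since neither dummies nor recordings respond to the display. Log p and c, identify bouts in which a shift precedes a jerk that causes another shift, and raise N until none remain. Use that window for both groups at every age. The evidence for the loop is qualitative and its effect on acuity is unmeasured, so this inspection outranks any suggested number.

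Third, check the distortion, which reaches roughly offset divided by screen distance. A 10 mm offset at 200 mm gives a passing 5% error. A platform about 5 cm wide restricts such excursions.

Fourth, find the proportion of frames with head velocity within 9°/s of a 12°/s stimulus. Subtract the proportion obtained when stationary-grating trials are scored against the same velocity trace. Fit a logistic to the descending side of the spatial frequency curve and take its half-maximum as acuity. For healthy C57BL/6 mice, expect a peak near 0.2 cycles/degree and a threshold near 0.4.

Finally, model acuity against age, allowing for repeated measurements, and estimate when the groups diverge. Reinspect behavior after any change in software, frame rate or latency, lest an upgrade masquerade as disease onset.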